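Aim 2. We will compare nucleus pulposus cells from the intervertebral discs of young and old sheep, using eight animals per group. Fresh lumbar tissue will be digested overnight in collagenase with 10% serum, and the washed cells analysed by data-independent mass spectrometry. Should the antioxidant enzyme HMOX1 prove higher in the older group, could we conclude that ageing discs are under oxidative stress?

Reviewer's comment: My concern is the long interval in which the cells are alive but out of their usual surroundings. Cells answer such upheaval with responses of their own, which the assay then credits to the animal. Immunologists meet something similar in the membrane covering the mouse brain: its T cells reportedly survive stimulation less well if the tissue is digested first, possibly because digestion stresses them.

Here, HMOX1 could be made in the flask. It can rise around a hundredfold during overnight isolation of articular chondrocytes, and I suspect that disc cells induce it too. If old cells merely react more strongly, you would report stress in the spine that arose at the bench.

Since you need no living cells, fix the fresh fragments before digestion, in 0.1% paraformaldehyde for 2 hours at 4°C. Articular cartilage treated this way still releases its cells and yields about 7,000 quantifiable proteins. A quicker digest with a translation blocker would leave degradation running. Disc needs its own validation, so please split tissue from both age groups, fix one half before digestion and one after, and compare yield, coverage and HMOX1.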